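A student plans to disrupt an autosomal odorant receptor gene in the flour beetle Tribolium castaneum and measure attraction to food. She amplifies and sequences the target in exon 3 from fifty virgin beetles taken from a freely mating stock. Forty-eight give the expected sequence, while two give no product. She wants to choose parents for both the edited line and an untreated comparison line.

**1. What would most people do, and what is wrong with it?**

Most would discard the two blanks and breed from the rest. However, a deletion covering a primer site gives a blank in homozygotes and a normal trace in heterozygotes. Breeding those heterozygotes could put receptor mutants in the comparison line and shrink the apparent knockout effect.

**2. How should she investigate the blanks, and what would they imply?**

She should amplify exon 3, an adjacent exon and an unlinked locus from each candidate. Failure everywhere points to poor DNA, whereas repeated target failure with a working control suggests a deletion. She should then locate its ends with amplicons along the gene, confirm it by sequencing cDNA between retained exons, and house affected beetles separately as references.

Under random mating, homozygotes occur at q² and carriers at 2q(1−q). If both blanks are homozygotes, q is roughly √(2/50) = 0.2, so about a third of the stock would be carriers. Even fifty successful reactions would not have cleared it, because a rarer allele sits almost entirely in heterozygotes.

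**3. What qualifies a beetle as a parent, and what follows?**

Every parent of either sex needs evidence of two intact copies. This is the decisive step. She should quantify exon 3 against a single-copy autosomal reference, validate the assay on known genotypes, and accept ratios near 1 while rejecting those near 0.5. A PCR across the mapped junction would also reveal carriers. So would a cross to a deletion homozygote, which misses a carrier with probability 0.5ⁿ when n offspring are genotyped.

She should mate cleared beetles in single pairs and check offspring copy number and food attraction before merging families. After editing, each apparent homozygote should have two copies and two parents that carried the edit.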